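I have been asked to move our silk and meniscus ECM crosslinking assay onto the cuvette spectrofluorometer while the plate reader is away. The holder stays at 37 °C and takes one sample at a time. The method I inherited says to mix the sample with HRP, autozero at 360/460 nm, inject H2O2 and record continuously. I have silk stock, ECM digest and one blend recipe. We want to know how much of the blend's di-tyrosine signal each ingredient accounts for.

Autozeroing assumes that the background stays put. ECM's background can sink for around ten minutes with HRP and peroxide together, and further at higher peroxide doses. That happens in the sample, so changing instruments won't remove it, and a peroxide-free cuvette won't reveal it.

I therefore need separate, replicated runs of silk, blend and ECM alone, with matched concentrations and reagent doses, plus ECM lacking HRP for drift. I'll save raw intensities. If injection dilutes the sample appreciably, F(0) will be the first reading afterward.

The ECM runs get their zero at tmin, the lowest point of their average. I must find that time myself, since the ten-minute figure rests on little evidence. From there, E(t) = F(t) − F(tmin), and I'll log D = F(0) − F(tmin). Earlier crosslinking can't be resolved.

Silk and blend each get F(t) − F(0). I'll overlay the blend on silk plus E(t), then see whether adding D to its plateau alters my interpretation. I can't promise a share for each ingredient, because silk might soften the dip or crosslink with ECM.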